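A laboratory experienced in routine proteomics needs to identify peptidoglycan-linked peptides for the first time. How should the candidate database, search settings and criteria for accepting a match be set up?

Treat the wall remnant as a variable modification, after muramidase and trypsin digestion.

- Search the strain's proteome plus contaminants and decoys, adding mature sortase substrates ending at the motif threonine, or processed Lpp where relevant. Derive a short remnant list from your strain's muropeptide profile, allowing for amidation, acetylation and reduction. If using intact cells or an endolysin, add sugar-free stems with and without the first L-Ala, since either may introduce unexpected cuts.
- Use Byonic or MSFragger with semitryptic specificity, two or three missed cleavages, 10 ppm precursor and 20 ppm fragment tolerances, and one remnant per peptide. Acquire stepped HCD and allow sugar losses. Try an open search if little matches.
- Require 1% FDR within modified matches, good backbone coverage and remnant-specific fragments that establish residue order, since Ala-Glu-mDAP and Glu-mDAP-Ala have identical masses. Inspect every spectrum, because few hits make FDR unreliable.

Confirm key sites with EThcD or a mutant lacking the anchoring enzyme.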